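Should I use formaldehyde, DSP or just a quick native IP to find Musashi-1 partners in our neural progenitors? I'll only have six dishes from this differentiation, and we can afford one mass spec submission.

I'd use a quick native IP. With one submission and little material for optimisation, it is the likeliest to give interpretable data, whereas untested crosslinking can mask the epitope or leave Musashi-1 in the pellet.

Use the six dishes as three separate pools of two, splitting each lysate between anti-Musashi-1 and matched IgG. Confirm that your submission covers six samples. Lyse cold in 50 mM Tris pH 7.5, 150 mM NaCl and 0.5% NP-40 with protease and phosphatase inhibitors. Aim for 0.5 to 1 mg of protein and 3 to 5 µg of antibody per IP, bind for one to two hours and wash three times quickly. Finish with two detergent-free washes for on-bead digestion.

I'd include RNase inhibitor to preserve the whole mRNP, accepting that some hits will simply share an RNA. If you only want RNA-independent partners, treat with RNase instead.

Snap-freeze the cell pellets while you rehearse on an expendable Musashi-1-positive line, and check that the antibody doesn't recognise Musashi-2. Before submitting, blot a tenth of each IP for the bait and, ideally, its known partner PABP.

Crosslinking becomes worthwhile if transient partners are the main aim and you can pilot it before harvesting. In that case, try 0.1% formaldehyde for ten minutes, or about 10 µM DSP for 30 minutes at room temperature if protein contacts matter most. The usual 0.5 to 2 mM DSP can make large RNA-protein assemblies insoluble. Musashi-1's tolerance is uncertain, so titrate over 0.5 to 100 µM, checking that it stays soluble and that partner recovery improves over the native IP.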